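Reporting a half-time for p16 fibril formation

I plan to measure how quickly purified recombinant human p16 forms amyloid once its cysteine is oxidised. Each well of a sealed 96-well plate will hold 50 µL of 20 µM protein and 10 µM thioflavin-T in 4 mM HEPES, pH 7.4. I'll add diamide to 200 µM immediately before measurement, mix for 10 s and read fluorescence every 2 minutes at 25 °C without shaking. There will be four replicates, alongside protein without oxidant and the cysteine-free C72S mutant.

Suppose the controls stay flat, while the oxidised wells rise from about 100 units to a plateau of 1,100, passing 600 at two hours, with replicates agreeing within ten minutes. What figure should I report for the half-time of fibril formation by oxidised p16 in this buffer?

Halfway between a baseline of 100 and a plateau of 1,100 is 600, which the oxidised wells reach at two hours. The flat controls tie that rise to oxidation of the cysteine.

I do wonder whether thioflavin-T could alter the reaction it reports, since it binds fibrils and is present throughout. To change a figure quoted as about two hours, it would need to shift the midpoint by tens of minutes. However, it binds mainly to cross-beta structure that has already formed, and 10 µM is a modest concentration at which kinetic effects are usually small. Nothing here suggests an unusual interaction, so I wouldn't correct for it.

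I also notice that the clock includes oxidation and dimer formation as well as assembly. That is part of the process being measured, so it only calls for stating the diamide concentration and the starting point.

I would report a half-time of about 2 hours (120 minutes) from diamide addition, measured by thioflavin-T fluorescence, with the standard deviation of the four individual midpoints. I would give the conditions as 20 µM p16, 200 µM diamide and 10 µM dye in 4 mM HEPES, pH 7.4, at 25 °C without shaking.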